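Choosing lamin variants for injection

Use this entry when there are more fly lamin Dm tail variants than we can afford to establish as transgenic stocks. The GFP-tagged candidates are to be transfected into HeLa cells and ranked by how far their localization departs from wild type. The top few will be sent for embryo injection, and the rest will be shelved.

1. Clone every candidate and wild type with the CaaX farnesylation motif both active and disabled. The active motif conceals much of one fly lamin phosphomimetic's nuclear accumulation defect in human cells, so ranking intact proteins alone could shelve a strong candidate.
2. Transfect the whole set into HeLa together, which keeps host differences out of the ranking.
3. Score rims and distribution in about 200 cells per construct. Assign nuclear or cytoplasmic at 75% or more of the signal, and mixed otherwise, because a cell with a rim can still have cytoplasmic protein.
4. Do this at 24 and 48 h among similarly bright cells, since losing high expressers can skew the later count.
5. Subtract the matching wild type's percentage of nuclear cells from each variant's. Separate references are needed because disabling CaaX alters targeting by itself.
6. Rank on the larger of the two deficits, and mark as masked any that appears only, or grows greatly, without CaaX. Some variants will reveal nothing extra.
7. Inject masked top candidates in both forms, with matching wild types, because unmasking in flies remains to be shown. Inject the other top candidates intact.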